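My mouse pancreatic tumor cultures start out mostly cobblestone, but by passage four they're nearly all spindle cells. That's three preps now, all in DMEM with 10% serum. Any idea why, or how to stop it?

Fibroblasts are probably overgrowing your tumor cells, as they thrive in 10% serum. The other real possibility is that the carcinoma cells are undergoing epithelial to mesenchymal transition, or that a mesenchymal subclone is winning, both common in mouse pancreatic models.

Genotyping the spindle cells will settle it. In a Kras-driven Cre model, PCR for the recombined allele or check your lineage reporter. Fibroblasts should retain the unrecombined stop cassette. Vimentin staining won't help, because both can be positive.

For fibroblasts, act from the first passage. Trypsinize for a minute or two, discard the cells that lift first, and keep the islands. On the next prep, let digested clusters settle by gravity, discard the single cells above them, and preplate for 20 to 30 minutes. Move the unattached clusters onto collagen in DMEM/F12 with 1 to 2% serum, 20 ng/mL EGF and 5 µg/mL insulin. Picking several clean islands with cloning rings is often the fastest fix.

If the spindle cells are tumor, isolate cobblestone colonies early and try 0.5 µM A83-01 to block TGF-beta signaling. Keep some spindle cells too, as they may represent part of the original tumor.

As a fallback, start some of each prep as Matrigel organoids, which favor epithelium. Any passage one or two vials you froze are probably still rescuable.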